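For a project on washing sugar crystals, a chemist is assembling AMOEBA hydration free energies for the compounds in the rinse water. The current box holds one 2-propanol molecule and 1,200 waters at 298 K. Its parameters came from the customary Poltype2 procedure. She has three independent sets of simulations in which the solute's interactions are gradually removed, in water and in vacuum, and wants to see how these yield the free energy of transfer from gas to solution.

The solute is a small alcohol with a single hydroxyl, and that determines which parameters belong in the calculation.

Start with where the energies come from. AMOEBA gives each atom a charge, a dipole and a quadrupole, along with an induced dipole. The hydroxyl oxygen's quadrupole helps describe its lone pairs and so affects hydrogen bond strength. The customary procedure sets Q = s × Q(gas), with s equal to 0.7 or sometimes 0.6, a choice tuned on small alcohols.

When that choice is transferred to glucose, s = 0.7 loses about 1 kcal/mol of favorable hydration at each of five hydroxyls. Dilute glucose and its 1→4-linked oligomers therefore call for s = 1. This box contains no sugar, however, and 2-propanol belongs to the class that the factor was designed for. She should retain the usual scaling.

The formula follows because free energy is a state function. Define each term as the free energy of switching an interaction off.

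1. Remove the solute's electrostatics in the gas phase. This contributes +ΔG(electrostatic, vacuum).
2. Move the molecule into water with no coupling to the solvent. With equal concentrations as the standard states, this contributes nothing.
3. Turn on its van der Waals interactions with water. This reverses a switching-off process and contributes −ΔG(van der Waals, water).
4. Restore its electrostatics in water. By the same reasoning, this contributes −ΔG(electrostatic, water).

Adding the steps gives the required relation:

ΔG(hydration) = ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water).

She obtains each term by summing free energy differences between adjacent windows, for example with the Bennett acceptance ratio. She then evaluates the relation for each of her three sets and reports the mean and spread, since resampling one run tends to understate uncertainty. Her existing simulations can be used as they are.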